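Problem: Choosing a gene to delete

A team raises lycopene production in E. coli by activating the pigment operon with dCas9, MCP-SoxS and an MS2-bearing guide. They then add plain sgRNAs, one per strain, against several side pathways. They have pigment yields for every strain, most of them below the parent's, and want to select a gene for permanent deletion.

**1. Do low yields rule out those deletions?**

No. Plain sgRNAs probably outcompete the activator for dCas9, weakening pigment expression regardless of their targets.

**2. How should the screen be redone?**

Put every knockdown spacer on the activator's MS2 scaffold, aimed downstream of its gene's promoter. Recruited SoxS does not prevent repression there.

**3. What should precede the ranking?**

Evidence across labs is inconsistent, so verify each knockdown and check that inducing a non-targeting guide on that scaffold leaves activation intact. If activation falls, express the knockdown guides less strongly.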